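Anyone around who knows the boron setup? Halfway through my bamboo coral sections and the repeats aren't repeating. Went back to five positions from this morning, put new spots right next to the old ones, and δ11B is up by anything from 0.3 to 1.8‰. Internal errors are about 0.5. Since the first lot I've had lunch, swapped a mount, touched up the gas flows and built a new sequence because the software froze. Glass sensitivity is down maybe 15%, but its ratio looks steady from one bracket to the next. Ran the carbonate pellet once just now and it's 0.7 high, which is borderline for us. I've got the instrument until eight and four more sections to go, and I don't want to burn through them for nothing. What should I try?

Hold the four sections for about 45 minutes. My bet is the gas adjustment, which can change the offset between carbonate and glass while the glass looks steady. Each repeat difference carries about 0.7‰ error, so yours could all reflect one shift of around 1‰, consistent with the pellet.

1. Compare the two sequences for spot size, repetition rate, fluence, background timing and standard assignment, on both glass and carbonate. The rebuild may have changed something, so restore any differences. If you're on a Neoma MS/MS with a nanosecond laser, carbonate spots wider than the glass spots can read high, so check that the diameters match.

2. Save the current tune and run three or four bracketed pellet spots. Restore the morning's flows, which may be in the run logs, settle for ten minutes and repeat. If the pellet drops back, keep those flows.

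3. If it stays high or sensitivity stays down, suspect air or poor focus from the mount swap. Reseat the mount, check the seal, purge fully and refocus.

4. Once the pellet is right, repeat two or three morning positions along the same growth bands. If they agree, carry on, with a pellet in every bracket and no more tuning.

If it isn't fixed within an hour but the pellet is stable, bracket with that at the coral settings and run your priority sections, provided the corrected repeats agree. If the pellet wanders, save them for another day. Either way, flag everything since lunch for checking.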